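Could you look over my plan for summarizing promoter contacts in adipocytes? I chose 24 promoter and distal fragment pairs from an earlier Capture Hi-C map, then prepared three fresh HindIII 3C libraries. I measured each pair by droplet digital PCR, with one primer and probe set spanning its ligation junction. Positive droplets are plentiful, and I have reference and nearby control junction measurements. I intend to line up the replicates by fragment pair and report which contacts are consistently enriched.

Each of your measurements arises from amplifying a junction chosen in advance. The primers fix both fragments, so a given row describes the same ligation product in every library. Lining them up exactly is right.

Matching becomes troublesome when loops are discovered separately in sparse sequencing libraries, where chance moves the called summit among neighboring fragments. A tolerance near 20 kb can help there, although reports are mixed and you would need to check nearest-call distances yourself. Your assay never selects a summit, so proceed as planned.

1. Check droplet separation, saturation and no-template controls.
2. Divide each junction's concentration by the reference junction's concentration in that library.
3. Compare the normalized value with control junctions at similar genomic separation, using one enrichment criterion throughout.
4. Join the replicates by fragment pair, and show all three values with their mean and spread.
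5. Report how many of the 24 pairs meet the criterion every time.

If a pair disagrees, examine that assay and library. A positive neighboring junction does not count as its replication.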